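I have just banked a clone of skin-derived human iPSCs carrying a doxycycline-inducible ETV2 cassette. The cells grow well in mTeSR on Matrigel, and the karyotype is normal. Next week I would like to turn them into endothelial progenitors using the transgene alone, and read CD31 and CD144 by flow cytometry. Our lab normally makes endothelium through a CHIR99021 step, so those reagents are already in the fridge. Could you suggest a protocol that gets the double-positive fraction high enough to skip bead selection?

The usual move is to borrow the sparse seeding and supplemented Advanced DMEM/F12 of a mesoderm protocol, but with ETV2 alone that medium leaves about two thirds of cells unconverted. Staying in mTeSR gets you to roughly four fifths positive. You need plain DMEM/F12 and a dense monolayer.

The medium matters most. Advanced DMEM/F12 contains insulin, which lowers purity, so also keep out ITS and standard B-27. Insulin is not the whole explanation, since mTeSR contains it too.

1. Seed about 2 million single cells per well of a Matrigel-coated six-well plate, in mTeSR with 10 µM Y-27632. Density matters because cell numbers will fall.
2. After 24 hours, check for near confluence and rinse away the mTeSR.
3. Add plain DMEM/F12 with 1 µg/mL doxycycline, without serum or growth factors. Renew it on each of the next two days.
4. Look for cobblestone morphology throughout. Colony-like aggregates suggest unconverted cells.
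5. Harvest with Accutase at 72 hours, count viable cells and stain. Expect over 95% CD31+CD144+ cells. If you fall short, check the medium formulation and starting confluence first.
6. Calculate yield as viable cells harvested × double-positive fraction ÷ cells seeded. Expect a value below one, and use it to plan your well numbers.
7. If you need more cells, replate on collagen IV for two days in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. This can give roughly four cells per starting stem cell, a figure that applies only after expansion.

These expectations rest on very few lines. Try your clone at 1, 2 and 3 million cells per well in three independent runs before setting acceptance limits. The medium ranking may not carry over to your CHIR99021 protocol, and marker purity does not establish maturity, so test function after expansion.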